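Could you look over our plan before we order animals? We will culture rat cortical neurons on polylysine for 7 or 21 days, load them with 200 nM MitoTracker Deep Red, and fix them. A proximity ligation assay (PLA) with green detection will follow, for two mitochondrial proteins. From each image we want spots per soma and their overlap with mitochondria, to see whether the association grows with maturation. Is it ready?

I would change one thing. Your cells undergo a staining step before the assay that supplies your numbers, and you are assuming that the first leaves the second untouched. When that assumption fails, the images can still look convincing, because missing signal leaves no trace.

A related dye, MitoTracker Red CM-H2XRos, can reduce PLA spot numbers when loaded at 500 nM before fixation. The cause is unknown, so I can't say whether Deep Red at your dose does likewise in neurons. If it does, counts will run low, and different uptake in young and mature cultures could pass for a developmental change.

Plate two sets at each age and process them together. Count on the set without MitoTracker, and use the stained set for single-plane overlays and mitochondrial volume, switching to immunofluorescence for content if membrane potential differs. To test my suspicion, image both sets identically and calculate one minus the ratio of stained to unstained counts. Merge the readouts in later experiments only if that loss is similar at both ages and small beside the maturation effect.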